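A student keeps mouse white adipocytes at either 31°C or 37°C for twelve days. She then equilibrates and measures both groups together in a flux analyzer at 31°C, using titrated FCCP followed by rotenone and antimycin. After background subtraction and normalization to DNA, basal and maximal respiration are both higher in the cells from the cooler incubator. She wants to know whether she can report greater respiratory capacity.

Cool-adapted adipocytes can have a raised FCCP maximum that is visible at 31°C but concealed at 37°C.

**1. When does this distort a comparison?**

It does so when adapted cells are warmed to 37°C for measurement and matching maxima are read as unchanged capacity.

**2. Is her experiment affected?**

No. She measured both groups at 31°C, so the adapted cells were never warmed.

**3. How should she proceed?**

She should compare the corrected maxima across independent cultures as usual and report greater capacity, stating the assay temperature.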